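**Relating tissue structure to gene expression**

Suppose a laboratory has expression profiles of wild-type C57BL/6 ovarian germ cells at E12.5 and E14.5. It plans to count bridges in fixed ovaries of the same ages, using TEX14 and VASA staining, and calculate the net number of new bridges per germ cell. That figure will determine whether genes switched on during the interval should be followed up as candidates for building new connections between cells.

The gene search rests on the premise that connections are added, so the ring counts must be examined first. At E12.5, TEX14 labels about half of the rings marked by the division protein RacGAP. By E14.5 it labels about 90%. Subtracting the early TEX14 count from the late one therefore gives a substantial gain, although RacGAP rings per germ cell do not increase. Accepting only double-labeled rings gives the same apparent gain, because it discards the same early rings.

The measurement should preserve both counts.

1. Co-stain ovaries of each age for RacGAP, TEX14 and VASA, and acquire stacks at 0.5 µm z-steps under identical conditions.
2. Select three optical sections 10 µm apart. Count germ cells, RacGAP-positive rings and TEX14-positive rings separately. Admit only rings lying between germ cells, and judge partial TEX14 labeling by a constant standard.
3. Divide each ring count by the number of germ cells. Divide double-positive rings by all RacGAP rings to obtain the TEX14 share.
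4. Compare the shares with the expected half and 90%. Investigate staining and staging if either departs widely, remembering that poor RacGAP staining can obscure the discrepancy.
5. Calculate the E14.5 value minus the E12.5 value for each marker, and report both differences with the underlying counts and shares.

What the differences mean depends on the RacGAP-only rings, whose identity is unresolved. Should they prove to be young bridges, the interval is one in which existing bridges acquire TEX14, and the relevant genes might govern maturation. Should they be midbodies, the brief links between dividing cells, lasting connections might truly be gained as mitosis ceases. Co-staining cannot choose between these accounts, so a RacGAP count that fails to rise does not rule out new bridges.

The laboratory should therefore describe its genes as induced while TEX14 labeling increases, keep candidates for maturation and mitotic exit alongside those for bridge formation, and prioritize them without assuming that connectivity has grown.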